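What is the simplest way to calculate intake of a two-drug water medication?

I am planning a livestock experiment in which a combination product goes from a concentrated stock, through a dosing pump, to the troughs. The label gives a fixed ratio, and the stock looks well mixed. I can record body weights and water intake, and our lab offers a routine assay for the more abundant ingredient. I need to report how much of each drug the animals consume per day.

Best answer: You need an assay for each drug, run on the water the animals actually drink. The label describes the bottle, and its ratio can change greatly on the way to the trough. With sulfadimethoxine and trimethoprim, for example, the first can be close to target while the second reaches only around 5%. That can happen on the first day, with an organic diluent and nothing visibly wrong. How widely that figure applies is uncertain, so measure your own system instead of adjusting by it.

Take water from the stock and several troughs just before every renewal, then at approximately 1, 4, 8 and 12 hours. Work out recovery as measured concentration over target. Two low recoveries early on suggest filling pipes, whereas one that remains low points to loss of that ingredient.

For each drug, multiply trough mg/L by the L/kg consumed in each interval and total the day. If you cannot get the second assay, write "not determined", with a note giving the nominal dose and saying that actual intake could be much smaller. Check plasma before attributing an effect to both drugs.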